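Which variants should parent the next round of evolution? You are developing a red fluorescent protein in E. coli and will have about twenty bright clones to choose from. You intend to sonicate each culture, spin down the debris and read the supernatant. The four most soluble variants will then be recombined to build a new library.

A hasty ranking could pass poor solubility on to the whole next library. Bright clones can contain mostly insoluble protein, and experience at the bench is that sonication can carry aggregated protein into the supernatant. Labs get differing results on this, so include the comparison in step 6. B-PER detergent without sonication is a workable default, though it has not been shown to be better.

1. Grow replicates with the same temperature, maturation time and freezing history. Include an empty vector and a soluble control such as mEGFP.
2. Add 4 mL of B-PER per gram of wet cells. Vortex gently until resuspended, and rock for 15 minutes.
3. Set aside some whole lysate, and centrifuge the remainder at over 20,000 × g for 10 minutes. Collect the supernatant, and resuspend the pellet to the same volume in B-PER.
4. Read supernatant (S) and pellet (P), subtracting background and diluting into the linear range. Calculate S/(S + P), and verify that S + P roughly equals the whole lysate.
5. Inspect the control. Unbroken cells leave fluorescent pellets, so if it extracts poorly, improve lysis for every sample, for example by freezing and thawing.
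6. Before discarding anything, divide cultures of several variants and the control between B-PER and sonication, and spin them identically. If the fractions agree, either method will serve. If sonication gives more, compare both supernatants by size-exclusion chromatography. Additional fluorescent aggregates support B-PER, while additional normal-sized protein suggests that B-PER leaves soluble protein behind.
7. Compare the fractions by SDS-PAGE, which reveals dark, misfolded protein too.
8. Rank provisionally, calling differences smaller than replicate variation ties.

Even a variant that extracts well can run as large aggregates. Put the leaders through size-exclusion chromatography, and recombine the best four that run at the expected size.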